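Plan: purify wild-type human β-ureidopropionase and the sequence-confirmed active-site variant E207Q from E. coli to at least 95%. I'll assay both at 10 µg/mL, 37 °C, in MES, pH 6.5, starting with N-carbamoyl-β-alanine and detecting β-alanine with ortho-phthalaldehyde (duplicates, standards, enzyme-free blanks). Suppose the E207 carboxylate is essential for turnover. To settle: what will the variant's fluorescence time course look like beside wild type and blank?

Ortho-phthalaldehyde reacts with primary amines, in the presence of a thiol at alkaline pH, to give fluorescent isoindoles. The amino group of N-carbamoyl-β-alanine is tied up in a urea, so the substrate gives essentially no signal, and MES has no primary amine. Hydrolysis frees β-alanine, along with carbon dioxide and more weakly responding ammonia. Fluorescence in successive samples therefore rises with turnover, while the enzyme's own lysines add only a small, constant background.

Glutamine is nearly the same size as glutamate but cannot do the carboxylate's job as a general base. If that group is essential, E207Q will make no measurable product.

Could the substitution also damage the fold? It is a conservative change, and a misfolded variant would give the same flat trace as a folded, catalytically dead one. Folding would matter when arguing backwards from inactivity to the residue's role, but it cannot alter this prediction.

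Wild type should show fluorescence rising roughly linearly at first, then bending over if substrate becomes depleted. The enzyme-free blank should stay low and essentially flat, since the substrate is stable at pH 6.5 and 37 °C over an ordinary assay. Both E207Q duplicates should run flat alongside the blank, perhaps slightly above it because of the protein. Converted with the β-alanine standards, the variant's blank-subtracted slope will be indistinguishable from zero and should be recorded as activity below the detection limit.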